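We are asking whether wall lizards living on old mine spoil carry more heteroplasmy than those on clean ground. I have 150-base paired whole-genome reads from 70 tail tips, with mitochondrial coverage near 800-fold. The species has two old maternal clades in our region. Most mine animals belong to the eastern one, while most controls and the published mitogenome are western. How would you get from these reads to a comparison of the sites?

Align eastern lizards to an eastern mitogenome and western lizards to a western one before you score anything. A reference from another deep clade can add many false mixed positions, and in your design they would look like an effect of mining. Neither 800-fold coverage nor stringent calling rules that out.

Begin with a provisional alignment to the published sequence, and place every lizard on a coding-region tree. Remove none for looking too mixed at this stage. For each clade, select a complete sequence close to its root, free of gaps and nonsense variants, and without many private mutations or clusters of reversions.

Next, run the whole collection against each sequence in separate, identically configured jobs. Remove duplicates and retain properly paired primary alignments with mapping quality over 30. Suitable minimums are 20 for base quality, five for depth and 0.15 for minor allele fraction.

Tabulate mixed and missing coding sites per lizard and reference, then compare references within each clade using a Wilcoxon signed-rank test. Bias shows itself as each clade doing worse on the foreign sequence. This check matters because the advice rests on a single pipeline with mitochondrial-only references and no independent confirmation of calls. Closer clades, or nuclear sequence in the reference, may reduce the effect.

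From here on, use the matched alignments alone, both to compare clades again and to compare mine with control sites. Screen consensus quality with a limit of Q3 + 1.5 × (Q3 − Q1), where Q1 and Q3 are the lower and upper quartiles, calculated for mixed and for missing counts. Share limits between clades only where their distributions agree. Present the site comparison both with and without the lizards above those limits.

If the mine excess disappears after realignment, it was probably artificial, although a real difference remains possible. Any persistent high counts could still reflect contamination or mitochondrial fragments in the nuclear genome.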